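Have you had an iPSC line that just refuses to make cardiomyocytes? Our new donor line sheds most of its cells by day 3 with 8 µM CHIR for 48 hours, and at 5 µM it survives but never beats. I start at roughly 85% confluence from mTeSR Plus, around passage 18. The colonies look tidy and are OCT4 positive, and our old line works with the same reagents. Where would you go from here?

I would try 6 to 7 µM CHIR and a shorter exposure next. Death at 8 µM and no beating at 5 µM suggest a narrow window that you have stepped over, which is much more common than a truly refractory line.

1. Titrate dose and duration first. Test 6, 7 and 8 µM, each for either 48 hours or 24 hours followed by a day at 2 to 3 µM. Use RPMI with B27 minus insulin, keep volumes identical, and run the old line alongside.
2. Vary the starting density, since sparser cultures often tolerate CHIR less well. Seed single cells with 10 µM Y-27632 for the first day, aiming for about 70%, 85% and near full confluence at induction. Crossed with the CHIR conditions, that fits one 24-well plate. Record seeding counts so you can reproduce the winner.
3. Adjust Wnt inhibition if mesoderm forms but nothing beats. Compare 5 µM IWP2 or 2 µM Wnt-C59 for 48 hours starting on day 2 versus day 3, and withhold insulin until day 7.
4. Check the line itself, because tidy, OCT4-positive colonies can still be abnormal. Test for mycoplasma now, and check copy number, including 20q11.21, if the screen fails.

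The quickest diagnostic is Brachyury staining on a duplicate plate at 24 to 48 hours. Sparse staining in healthy wells means induction is too weak, while widespread staining without later cardiomyocytes points to the inhibition step or excessive Wnt activation. Score cTnT by flow around day 12 to 15, and keep wells that shed but retain a continuous layer, as good differentiations often lose plenty of cells.

If every inducing dose kills, try keeping 5 µM Y-27632 through the first day of CHIR, or switch to Activin A and BMP4 induction. After two or three unsuccessful rounds, I would move to another clone from the same donor.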